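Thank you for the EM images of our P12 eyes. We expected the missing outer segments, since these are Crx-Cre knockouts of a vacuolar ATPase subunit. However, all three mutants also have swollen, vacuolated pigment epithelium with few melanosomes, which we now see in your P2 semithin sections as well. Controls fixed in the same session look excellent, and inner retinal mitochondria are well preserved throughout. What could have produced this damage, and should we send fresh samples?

The likeliest explanation is that your Crx-Cre also deletes the subunit in the pigment epithelium. Check which line you have, because the 12-kb promoter transgene recombines there, whereas the 219-kb BAC-Crx-Cre has no detectable RPE activity. RPE needs the V-ATPase for lysosome function and melanosome maturation, so its loss would explain both the vacuoles and the poor pigmentation.

There is no need for fresh EM samples, because the good controls and mitochondria argue strongly against a fixation artefact. Damage secondary to photoreceptor failure could contribute by P12, but fits poorly at P2, before outer segments form.

To confirm it:

- Cross the driver to a reporter such as Ai14 and examine the RPE around birth. This also captures transient embryonic activity.
- For a quicker answer, test existing wax or frozen sections by immunostaining or with an in situ probe for the floxed exon. Loss in vacuolated cells, with signal in healthy neighbours, would be persuasive. PCR on isolated RPE is weaker evidence, because contaminating retina gives a deleted band.
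- Check tail DNA for germline deletion, which would leave the RPE only one allele to lose.

If the RPE has recombined, you cannot yet attribute the missing outer segments to photoreceptors alone, since their growth depends on healthy RPE. Repeat the cross with BAC-Crx-Cre, confirming with the reporter that it spares the RPE, and send us those eyes. Alternatively, neonatal electroporation of Cre under a photoreceptor promoter would test outer segment formation in rods, while the later-acting Rho-iCre75 is better for studying maintenance.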